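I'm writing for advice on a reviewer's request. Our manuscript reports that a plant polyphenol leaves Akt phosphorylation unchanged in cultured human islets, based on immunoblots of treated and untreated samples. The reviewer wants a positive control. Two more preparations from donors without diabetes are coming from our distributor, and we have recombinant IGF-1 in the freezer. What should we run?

Use IGF-1 combined with MSDC-0160, an insulin sensitizer that turns down mTOR. Distributed islets commonly have overactive mTOR/S6K1, which disables IRS signaling, so an IGF-1 lane could look just like your untreated one despite healthy donors.

Allow overnight recovery in CMRL-1066 containing 10% serum and roughly 5 mM glucose. In that medium, treat groups of 150 islets for 90 minutes at 37°C with vehicle, IGF-1 at 100 ng/mL, sensitizer, or the mixture. Titrate MSDC-0160 through 10, 20 and 50 µM on the first shipment. Lyse cold with protease and phosphatase inhibitors.

Divide Thr308 and Ser473 signals by total Akt, then by the matching vehicle ratio. Success means that the mixture outperforms both vehicle and IGF-1. Phospho-S6 relative to total S6 should decline; otherwise, reconsider the dose.

Also retest your polyphenol with and without IGF-1, because a sensitizing compound can appear inert by itself. That could change your conclusion.

Laboratories disagree about how resistant these islets are, so inspect the ligand-only lanes. Strong, repeatable induction there would make MSDC-0160 unnecessary.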